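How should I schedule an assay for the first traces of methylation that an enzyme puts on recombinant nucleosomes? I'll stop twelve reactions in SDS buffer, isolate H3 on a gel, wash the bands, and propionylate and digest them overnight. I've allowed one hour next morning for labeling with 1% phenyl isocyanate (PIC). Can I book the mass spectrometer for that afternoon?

Best answer: Most people would fret about SDS reaching the instrument, but your gel and washes remove it.

The timetable does assume that a reaction will perform equally well however its substrate was prepared. Cleanup can introduce substances of its own, and a previously ample dose may then leave the job unfinished.

Your hour with 1% PIC is the in-solution recipe, which labels gel extracts incompletely, perhaps because something from the gel consumes reagent. Weak methylated peaks could disappear, making the enzyme seem to start late.

Schedule 90 minutes at 37 °C and raise the concentration too, as time alone isn't known to be enough. Each 10 µl of peptides at pH 8.5 should get 3 µl of 5% (v/v) PIC, freshly made in acetonitrile in a hood. Put a spare band through a few days earlier, searching with PIC as a variable modification, and confirm the afternoon booking if little unlabeled signal remains.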